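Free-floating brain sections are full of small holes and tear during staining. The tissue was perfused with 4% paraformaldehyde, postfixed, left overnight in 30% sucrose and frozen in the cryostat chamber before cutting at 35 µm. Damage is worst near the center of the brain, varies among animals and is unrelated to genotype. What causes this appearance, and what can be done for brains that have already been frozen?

This sounds like ice crystal damage, often called Swiss cheese artifact. Freezing in a cryostat chamber is slow enough for large crystals to grow, and one night in sucrose often leaves the center unprotected. Poor perfusion can add to the fragility, so suspect that too if the worst brains were pink or soft.

The holes in frozen brains are permanent, but you can often get usable sections:

1. Cut a few test sections from each brain, mount them directly and do a quick Nissl stain. Rounded holes support freezing damage, whereas parallel tears or chatter point to the blade or cutting temperature.
2. If your region is reasonably intact, keep the brain frozen and cut at 40 to 50 µm with a fresh blade.
3. Refix fragile sections in 4% paraformaldehyde for 15 to 30 minutes if your antigen tolerates it, then stain in mesh inserts with gentle rocking and minimal detergent.
4. If they still tear, cut at about 20 µm onto charged or gelatin-coated slides, dry thoroughly and stain on the slide.
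5. For blocks that won't cut, try thawing one in cold 30% sucrose, equilibrating for two days and refreezing rapidly. This may improve handling, but won't restore the structure.

Avoid measuring fine morphology or cell density in damaged areas, and decide exclusions blind to genotype.

For new brains, postfix overnight, then leave them at 4°C in 15% sucrose followed by 30%, each until they sink. The 30% step usually takes two to three days for mouse and longer for rat. Blot off surface liquid and freeze in isopentane at about −40 to −50°C, or in powdered dry ice. Store them sealed at −80°C and let them warm to about −20°C before cutting. Dividing the brain into blocks speeds both infiltration and freezing, and any fixed brains not yet frozen could instead be cut on a vibratome.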